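Dear student,

Glance at an averaged questionnaire and you might decide that a rubber hand's sidedness hardly matters. When it is brushed alongside a visible real hand, people can feel touch on both and own both. A wrong-sided dummy reduces the ownership, but the doubled touch persists and masks that drop. Whatever stays steady in an average muffles whatever moves.

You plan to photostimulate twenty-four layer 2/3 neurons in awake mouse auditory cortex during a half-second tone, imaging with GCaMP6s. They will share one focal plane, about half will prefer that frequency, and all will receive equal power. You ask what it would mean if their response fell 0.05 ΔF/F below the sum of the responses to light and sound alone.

Your two halves could differ as those two sensations do. One might hold steady, like touch, while the other drops by 0.10, like ownership. You would describe weak, general suppression, having halved the real effect and attributed it to cells that escaped.

In barrel cortex, neurons well driven by whisker input add that response to their light response almost linearly, while untuned and oppositely tuned neurons end up about 0.1 ΔF/F short. We don't know why, so I can only suspect it in your area. Use separate tone trials to sort the targets, then interleave tone, light, both and neither, and find each group's departure from its sum. Don't describe the tone-driven cells as suppressed unless they fall short themselves.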